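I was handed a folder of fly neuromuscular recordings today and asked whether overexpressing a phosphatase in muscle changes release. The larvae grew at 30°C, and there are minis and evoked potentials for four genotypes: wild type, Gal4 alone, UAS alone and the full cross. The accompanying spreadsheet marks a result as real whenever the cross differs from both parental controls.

I can't use that rule, because those controls may be different baselines. At this temperature, Gal4 alone can take a third off the minis and lift quantal content by half. If the phosphatase prevents that rise, release will resemble UAS alone and I'll miss it. I'll calculate mean evoked over mean mini per junction, measure our driver's offset from wild type, and test the cross against Gal4 alone. Heat can also defeat compensation when receptors are impaired, so I'll want any deficit repeated at 25°C, with expression confirmed.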